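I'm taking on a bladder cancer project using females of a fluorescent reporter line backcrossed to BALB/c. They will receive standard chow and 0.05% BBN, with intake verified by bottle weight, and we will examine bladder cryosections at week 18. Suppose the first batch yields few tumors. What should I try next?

Underdosing is the obvious thought, but verified intake would dispose of that. More troubling is that I'd be calling the induction a failure after searching one organ in a nonstandard host. Genetic background and sex can change where a carcinogen acts, so a poor yield may conceal plenty of cancer elsewhere. Extending treatment might then just cost me animals.

Ordinary BALB/c females on this regimen seldom have bladder cancer, yet roughly 85–90% of those evaluable have renal pelvic or ureteral carcinoma by weeks 17–20. It is the most probable cause of their wasting and frequent early deaths. With the mechanism unknown and the evidence limited, I can only suspect that our line does likewise.

I'd settle it with a small pilot beside ordinary BALB/c females and untreated controls, all on one chow, since diet can redirect the disease. I'd watch weight, posture and hematuria from month one, stop near week 17, and section both pelves, both entire ureters and the bladder, casualties included. If I'm right, declining mice should show invasive upper tract tumors, and I'd move the bladder project to C57BL/6 males.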